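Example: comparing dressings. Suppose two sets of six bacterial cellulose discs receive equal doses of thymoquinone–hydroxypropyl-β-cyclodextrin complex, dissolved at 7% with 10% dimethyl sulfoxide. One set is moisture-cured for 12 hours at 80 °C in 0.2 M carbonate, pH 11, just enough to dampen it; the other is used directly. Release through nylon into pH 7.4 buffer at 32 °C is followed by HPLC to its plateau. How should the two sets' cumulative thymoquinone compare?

Bacterial cellulose is a water-rich network of fine fibres that holds dissolved drug in its pores. Hydroxypropyl-β-cyclodextrin makes thymoquinone more soluble by reversibly enclosing it, and the drug diffuses out when the disc meets buffer. The plateau measured by HPLC therefore reflects how much intact, releasable thymoquinone remains in the disc, which need not equal the dose applied.

Thymoquinone is a benzoquinone and is unstable in alkaline water. Hydroxide attacks its electrophilic ring, leading to hydroxylated products and further oxidation and coupling reactions. Degradation is appreciable at alkaline pH even at room temperature, and 12 hours at pH 11 and 80 °C is far harsher.

Could the cyclodextrin or the small amount of liquid protect it? Complexed drug exchanges rapidly with free drug, so inclusion may slow the reaction but is very unlikely to prevent it over that period. A damp disc still contains an aqueous phase in which drug and base meet, and 0.2 M carbonate is substantial beside the drug concentration, roughly a few tens of millimolar at most in the loading solution. The dimethyl sulfoxide offers no useful protection. Some thymoquinone may also evaporate if the discs are heated unsealed.

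The cured set should consequently plateau far below the directly used set, possibly with little or no detectable thymoquinone. The discs may turn brown, and the chromatograms may show new peaks alongside a diminished parent peak. The uncured set should release much more of its dose, typically with an early burst followed by a levelling off.

The lower curve would indicate drug destroyed during curing and should not be read as sustained release. Extracting and assaying discs from each set before the release test would confirm the loss. If curing is needed, cure the cellulose first, wash it to neutrality, and then load the complex at room temperature, protected from light.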